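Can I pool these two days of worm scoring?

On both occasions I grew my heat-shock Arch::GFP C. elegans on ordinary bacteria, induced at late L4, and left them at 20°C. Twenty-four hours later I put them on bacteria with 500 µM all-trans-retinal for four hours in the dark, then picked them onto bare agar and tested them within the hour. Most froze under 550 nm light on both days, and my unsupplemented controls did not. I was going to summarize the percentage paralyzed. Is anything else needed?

You can go ahead with that summary. The thing to check with inducible Arch is whether the worms ate retinal while they had the protein. Feeding only before heat shock fails, since the free supply seems to be inadequate after about 6 hours and Arch takes about 12 hours to reach full effect. Such worms fluoresce normally but keep moving.

Your feeding began 24 hours after induction, when plenty of Arch had accumulated. Existing Arch loads in about 3 hours, and you allowed four. The earlier growth on ordinary bacteria therefore does not undermine the assay. Neither does the short stay on bare agar, because retinal that is already bound keeps working long after feeding ends.

For each day, divide the number paralyzed by the number tested, and do the same for the controls. If the light intensity and scoring rule were the same and the days agree, give the combined percentage with both daily values visible. Include the feeding times and the intensity in mW/mm² in your methods.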